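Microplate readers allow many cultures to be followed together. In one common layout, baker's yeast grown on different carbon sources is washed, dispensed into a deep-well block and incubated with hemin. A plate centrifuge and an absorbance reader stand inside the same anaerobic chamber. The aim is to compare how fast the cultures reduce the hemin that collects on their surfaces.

A plate format invites adding one reagent and reading everything later. With standard 40% pyridine, however, the ferrous signal grows after the reagent meets the yeast, probably through lysis. Wells that wait longer can therefore seem more active. The remedy is to separate a mild wash from the final color development.

Handle only as many wells as can be centrifuged promptly. Using oxygen-free solutions without ferricyanide, suspend each drained pellet in 600 µL of 10% pyridine in 0.2 M NaOH. Centrifuge after 1–2 minutes. Move 500 µL of fully cleared liquid to a second block holding 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH per well. The mixture thus reaches 20% away from the cells.

Read aliquots repeatedly in a sealed, solvent-resistant plate, then add excess dithionite. Baseline-corrected A557 before dithionite divided by A557 afterward is the reduced fraction, and path length cancels. Compare cultures by their slopes over several hours.

These conditions have had little testing, so verify that identical samples processed first and last agree.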